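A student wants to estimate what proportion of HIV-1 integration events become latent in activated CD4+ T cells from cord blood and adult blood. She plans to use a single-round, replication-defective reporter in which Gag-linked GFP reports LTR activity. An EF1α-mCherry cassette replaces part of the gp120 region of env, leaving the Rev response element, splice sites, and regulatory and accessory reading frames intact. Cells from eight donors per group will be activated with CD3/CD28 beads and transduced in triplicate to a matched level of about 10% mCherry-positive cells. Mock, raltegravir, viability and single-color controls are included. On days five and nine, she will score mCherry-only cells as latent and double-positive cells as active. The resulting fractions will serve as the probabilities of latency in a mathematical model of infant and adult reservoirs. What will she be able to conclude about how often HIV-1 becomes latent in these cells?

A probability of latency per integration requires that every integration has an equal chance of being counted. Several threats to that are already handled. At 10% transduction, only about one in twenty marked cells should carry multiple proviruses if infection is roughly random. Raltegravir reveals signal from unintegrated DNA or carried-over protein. But does this reporter fall silent as often as the virus it represents? The gp120 region lies in the intron between the coding exons of tat and rev, so she has put a strong promoter and another gene inside a transcript that must be spliced correctly. Intact reading frames do not guarantee normal expression. Less Tat would weaken LTR transcription, and less Rev would limit export of the RNA encoding Gag-linked GFP. Either would yield mCherry-only cells that pass all her controls.

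Evidence on this placement is mixed, so she should check her own construct before using donor cells. She should transfect the reporter and its cassette-free, replication-defective parent in parallel and measure spliced tat and rev RNA by RT-qPCR, normalized to gag. If the reporter falls well short, she should use one with the cassette downstream of the second coding exons, checked in the same way.

Until then, her fractions describe silence in this reporter. They may substantially overstate HIV-1 latency in both groups and should stay out of the model.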